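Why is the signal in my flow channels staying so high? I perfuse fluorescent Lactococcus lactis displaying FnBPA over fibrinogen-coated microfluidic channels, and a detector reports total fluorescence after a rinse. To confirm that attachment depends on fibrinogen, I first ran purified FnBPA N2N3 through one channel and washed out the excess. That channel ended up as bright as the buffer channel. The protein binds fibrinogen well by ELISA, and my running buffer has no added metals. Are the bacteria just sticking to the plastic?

Your readout cannot tell you that yet. FnBPA promotes adhesion between bacteria as well as binding fibrinogen. The domain you deposited may occupy fibrinogen and then catch passing cells by their FnBPA. Lost and gained attachment could cancel out in total fluorescence, and leaving out zinc does not ensure otherwise.

The most useful change is to block with ClfA N2N3, a different adhesin domain that binds the same end of the fibrinogen gamma chain. Set up channels with buffer, ClfA, FnBPA and a related domain that cannot bind fibrinogen. Match the proteins at 6 µM initially, and measure background with empty-vector lactococci.

Then put the chip under a microscope. For each independent run, calculate 100 × treated mean / buffer mean and measure what share of the bacteria sit in clusters.

If ClfA reduces attachment and the nonbinder does not, that supports binding through fibrinogen. A bright FnBPA-treated channel with new clusters suggests bridging. If it has no clusters, titrate the domain.

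Bridging is a tentative explanation, so check it by immobilising FnBPA domain without fibrinogen. It should capture FnBPA-displaying cells and let empty-vector cells pass.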